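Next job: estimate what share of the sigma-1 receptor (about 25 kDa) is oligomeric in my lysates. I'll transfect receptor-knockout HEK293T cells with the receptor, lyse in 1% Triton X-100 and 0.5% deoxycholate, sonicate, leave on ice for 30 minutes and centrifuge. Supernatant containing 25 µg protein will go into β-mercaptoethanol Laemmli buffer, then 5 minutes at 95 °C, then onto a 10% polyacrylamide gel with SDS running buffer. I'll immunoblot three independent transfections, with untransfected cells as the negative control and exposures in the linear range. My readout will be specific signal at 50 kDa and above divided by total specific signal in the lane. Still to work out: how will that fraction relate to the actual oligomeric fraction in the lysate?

The blot fraction will have no dependable relationship to the oligomeric fraction in the lysate, and will most likely be a large underestimate. I should expect mainly a 25 kDa band even if most of the receptor was oligomeric before I added sample buffer.

Sigma-1 receptor subunits associate through noncovalent contacts. Heating to 95 °C in SDS disrupts those contacts, β-mercaptoethanol reduces any disulfide links, and SDS in the run keeps the subunits apart. Nothing in this protocol fixes the assemblies beforehand, so monomers and former oligomers will end up in the same band.

Any specific signal at 50 kDa and above would be material that resisted denaturation or formed during preparation. Membrane proteins can aggregate on heating, especially when overexpressed, so I cannot even treat the fraction as a secure lower bound. Untransfected cells establish antibody specificity, linear exposures make the densitometry valid, and three transfections show reproducibility, but none recovers the original assembly state.

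To measure that state, I need to separate the species before denaturing them. I could run unheated, SDS-free lysate on blue native PAGE, or use size-exclusion chromatography and immunoblot the fractions. Bound detergent adds to apparent size, so I would want a monomeric receptor reference rather than relying only on soluble standards. As a cross-check, I can titrate a crosslinker into lysate in amine-free buffer before SDS-PAGE, with an uncrosslinked lane alongside. A ladder near 50, 75 and 100 kDa would support oligomers, although incomplete crosslinking will undercount them.

The result will describe receptor in this Triton/deoxycholate extract, since detergent can itself shift oligomerisation. I will switch to native separation for the fraction and keep the boiled, reduced blot to check total expression.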